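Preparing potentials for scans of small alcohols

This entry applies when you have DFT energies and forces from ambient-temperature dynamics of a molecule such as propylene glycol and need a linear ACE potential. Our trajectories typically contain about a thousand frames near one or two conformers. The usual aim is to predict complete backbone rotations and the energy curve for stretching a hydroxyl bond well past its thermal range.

1. Calculate every element as a lone atom in its ground spin state, keeping the trajectory's DFT settings. These energies, E0(Z), define the correct separated-atom limit.
2. Set the one-body terms permanently to E0(Z). This is the decisive step. Using the dataset mean erases the binding well and can make an unvisited rotational barrier slope downhill, despite marginally better test scores.
3. Fit forces with E_total − Σ N_Z E0(Z), where N_Z is each element's atom count. Disable centering and intercepts, which would discard the reference. Supply raw energies if the program does the subtraction.
4. Use a many-body inner cutoff and a low-degree pair basis, so that close contacts repel without oscillating.
5. Adjust the smoothness penalty using wide DFT scans as well as validation frames, because those frames cannot reveal distant dips.
6. Inspect scans that played no part in tuning, since this practice has been examined on very few molecules.
7. Treat dissociation energies as qualitative unless you trained on the fragments, because atomic references do not determine fragment energies.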